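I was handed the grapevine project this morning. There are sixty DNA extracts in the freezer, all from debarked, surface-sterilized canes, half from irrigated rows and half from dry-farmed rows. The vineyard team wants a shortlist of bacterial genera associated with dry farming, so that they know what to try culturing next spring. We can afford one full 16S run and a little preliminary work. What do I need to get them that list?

Ordinarily I would use universal primers, but vine organelles could take nearly every read, leaving my shortlist resting on a few chance counts. I'll first sequence a pilot with chloroplast-discriminating 799F/1193R, cutting out the bacterial band to drop the longer mitochondrial product. Labs get mixed results, from almost no host to over 90%, so these canes need their own check. If host reads remain high, I'll put vine-matched blocking oligos with 3′ C3 spacers into the first PCR, targeting whichever organelles appear. I'll confirm the gain against unblocked libraries before ranking any genera.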